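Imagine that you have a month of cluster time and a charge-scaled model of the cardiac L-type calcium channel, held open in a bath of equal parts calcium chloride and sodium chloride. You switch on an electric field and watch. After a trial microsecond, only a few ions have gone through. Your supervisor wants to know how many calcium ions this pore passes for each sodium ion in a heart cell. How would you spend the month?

Most of you would turn the field up, collect plenty of crossings and trust the ratio to stay put. Unfortunately, a pore that favors calcium by tens to one at 100 mV can show almost no preference at 200 mV.

Remember that sodium on its own conducts better than calcium. It loses in a mixture because calcium occupies the filter and blocks it. Another 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to help sodium past, although the mechanism is unsettled.

So multiply your charge-scaling factor by your input field and your box height. That is your effective voltage, and you should keep it at about 100 mV or less. Spend the month on replicates totaling tens of microseconds, expecting a few calcium crossings per microsecond. Put a confidence interval on the ratio, because sodium events will be scarce, and compare it only with ratios at the same effective voltage.

The threshold rests on limited simulation evidence, so check yours by running sodium with and without calcium at each voltage you use.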